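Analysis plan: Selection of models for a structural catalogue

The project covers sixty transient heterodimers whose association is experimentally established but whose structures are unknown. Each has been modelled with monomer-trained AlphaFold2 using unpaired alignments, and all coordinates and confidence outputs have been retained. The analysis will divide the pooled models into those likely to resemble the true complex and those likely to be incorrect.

Interface energy will be the primary classifier, because pTM and interface pLDDT distinguish moderately accurate poses from wrong ones less well. To relieve clashes, every model will undergo Rosetta FastRelax with unramped backbone and side-chain coordinate constraints. InterfaceAnalyzer will then supply REF15 cross-interface energies, with approximately −16 Rosetta units or lower counted as probably correct. Middling confidence alone will not exclude a model. Because findings vary among laboratories, we will first compare energy with confidence on similar solved complexes and recalibrate the threshold there.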